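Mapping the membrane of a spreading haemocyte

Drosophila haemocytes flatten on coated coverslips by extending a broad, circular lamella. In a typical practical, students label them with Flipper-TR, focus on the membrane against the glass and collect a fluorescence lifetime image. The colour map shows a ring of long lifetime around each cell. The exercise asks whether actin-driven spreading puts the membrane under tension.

The ring alone cannot answer this. Glass-adhered membrane reads roughly 0.25 ns below free membrane in mammalian cells, and the optical slice catches free membrane rising at the outline. This creates a 1–2 µm rim even at still or retracting edges.

Look farther in. Plot lifetime against distance from the outline, over 10 µm where possible, and subtract the profile of similarly shaped, actin-arrested cells. Lacking those, discard the outer 2 µm. Protrusive tension appears as a roughly linear decline beyond the rim. Check the offset in haemocytes by imaging their upper membrane.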